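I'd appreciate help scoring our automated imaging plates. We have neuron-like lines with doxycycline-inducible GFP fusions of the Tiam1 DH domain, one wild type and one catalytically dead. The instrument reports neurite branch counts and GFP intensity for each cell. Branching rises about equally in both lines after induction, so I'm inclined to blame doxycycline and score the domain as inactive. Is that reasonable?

You can't tell until you add an inducible GFP-only line given the same doxycycline. Both fragments retain a possible route to branching, because the DH domain is the site through which myosin II binds and inhibits Dbl-family GEFs. Even a dead copy can crowd endogenous GEFs off myosin, and comparing your two lines would conceal that.

Put all three lines on each plate, with identical growth factor timing. Within matched GFP intensity ranges, divide branches per cell by the induced GFP-only value. If all three branch alike, the induction conditions are the likely cause. If both fragments exceed GFP similarly, pursue a noncatalytic mechanism.

In that case, measure active over total Cdc42 and Rac1. Dead βPIX DH can elevate Cdc42-GTP, but that is not established for Tiam1, and labs' experiences differ. Check displacement yourself by recovering endogenous Tiam1 and βPIX with antibodies that bind outside their DH domains and quantifying myosin IIB per GEF. Repeat with dominant negative PAK1, since lost binding could also follow from Cdc42 activation.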